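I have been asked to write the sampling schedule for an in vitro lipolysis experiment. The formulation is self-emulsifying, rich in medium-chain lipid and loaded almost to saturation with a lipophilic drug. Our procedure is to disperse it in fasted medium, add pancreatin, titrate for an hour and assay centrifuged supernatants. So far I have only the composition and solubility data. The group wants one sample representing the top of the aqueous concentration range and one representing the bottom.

These readings come from whatever stays in the supernatant, including micelles and fine droplets. Undigested emulsion can therefore read close to the total. Once lipase starts, drug can sink as dense oil and precipitate, perhaps because early digestion products overwhelm the medium, though that explanation is unconfirmed. Some later returns, so I cannot trust the endpoint as my bottom value.

I will draw the top sample immediately before pancreatin and the bottom sample about 5 minutes afterwards, inhibiting lipase at once. Since support for this timing is limited to one acid and its salts, I will first try a pilot covering dispersion and 5, 10, 15, 30 and 60 minutes, and move my second draw to its lowest point.

Both tubes get the same spin, and I must avoid the oil over the pellet. I will divide each supernatant concentration by its uncentrifuged total, account for dilution and multiply by 100. Unless the first is near 100 and the second well below, I need another look at the time course.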